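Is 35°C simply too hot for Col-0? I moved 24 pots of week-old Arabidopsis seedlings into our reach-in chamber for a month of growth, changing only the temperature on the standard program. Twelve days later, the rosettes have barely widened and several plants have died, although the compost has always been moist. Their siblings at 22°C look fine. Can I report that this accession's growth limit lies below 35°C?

Best answer: Not yet. Check the relative humidity, because a standard program may hold it near 60%. At 35°C, such air probably pulls water from seedlings faster than roots can replace it, even from moist compost. In humid air, Arabidopsis can keep making leaves at about 36°C.

Repeat with fresh seedlings at 80% humidity or higher for the whole month, verified by a logger beside the rosettes. That threshold rests on limited experience, so run some pots at your old humidity too, also at 35°C, before assigning Col-0 a limit.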